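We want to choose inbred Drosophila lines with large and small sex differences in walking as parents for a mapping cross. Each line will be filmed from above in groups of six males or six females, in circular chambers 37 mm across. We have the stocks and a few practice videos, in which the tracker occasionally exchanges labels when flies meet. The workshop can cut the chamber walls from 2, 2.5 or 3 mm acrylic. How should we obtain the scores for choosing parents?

Write each sex's measured mean as its unconfined mean plus a shift caused by the ceiling. Subtracting gives:

measured sex difference = unconfined sex difference + (female shift − male shift).

Identical chambers cancel the last term only if both sexes respond equally. Yet a 2 mm ceiling, which still permits walking, shifts female locomotion roughly half again as much as male locomotion relative to 3 mm, probably because females are bigger. Your cross could end up mapping sensitivity to confinement.

Now consider swaps. A group mean adds up the flies' values and divides by their number. Exchanging labels mostly moves pieces of track between terms of that sum, so the mean changes little. Averaging largely absorbs swaps but preserves the ceiling's effect. The procedure follows.

1. Give both sexes 3 mm of internal height. Nothing establishes that 2.5 mm is harmless.
2. Keep six flies of one sex, line and treatment per chamber, under even visible light.
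3. Use each video's average as one observation. Correct a few videos manually to confirm that the averages hold.
4. Score edge and centre separately, dividing them where the wall's occupancy peak ends, about 3 mm inward. Pooling can hide central effects.
5. Check unusually large lines at two heights with independent replicates. For each sex and metric, calculate d = (lower-height mean − greater-height mean) / the larger standard deviation. Regress female d on male d across locomotor metrics, treating any social metrics separately. A slope far from one suggests unequal sensitivity. Inspect d too, counting magnitudes near 0.2 as small and 0.8 as large.
6. Rank lines by female mean minus male mean, distrusting any rank that depends on height.

Support for 3 mm is limited to one strain and two heights, so it may not eliminate confinement. Step 5 can also check your chosen parents.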